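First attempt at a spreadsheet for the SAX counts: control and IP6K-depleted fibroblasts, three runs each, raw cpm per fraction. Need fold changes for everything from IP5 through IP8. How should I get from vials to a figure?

Sum each peak, normalize it within its own run, and then divide by the control mean. Keep the raw counts on an untouched sheet, with one row per vial and columns for run, condition, fraction and cpm.

- Plot each trace and mark the main IP5, the minor IP5 and PP-IP4 that follow it if resolved, IP6, IP7 and IP8. Keep those two small peaks separate, because IP6K loss can raise the first while lowering the second. Use consistent boundary rules, since retention times drift.
- Subtract the nearby baseline from each fraction and sum across the peak. Keep negative values, because zeroing them inflates small peaks.
- Divide by total lipid counts if you saved them, or otherwise by total eluted counts. IP7/IP6 is also useful, provided IP6 holds steady.
- Divide every normalized value, including the controls, by that species' control mean, so the controls retain their scatter.
- Plot fold change by species, showing all three points, the mean and SD, beside representative traces with the late region enlarged.

For statistics, use t tests on the logged normalized values, paired if the conditions were labeled side by side, with a Holm correction across species. Your three runs count as replicates only if they were separate labelings.

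IP8 may be indistinguishable from background in the depleted cells. If so, report it as below detection, because a fold change would mostly reflect noise. Note in the legend that the PP-IP4 peak may include an unidentified coeluting species, so its fold change can understate the loss.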